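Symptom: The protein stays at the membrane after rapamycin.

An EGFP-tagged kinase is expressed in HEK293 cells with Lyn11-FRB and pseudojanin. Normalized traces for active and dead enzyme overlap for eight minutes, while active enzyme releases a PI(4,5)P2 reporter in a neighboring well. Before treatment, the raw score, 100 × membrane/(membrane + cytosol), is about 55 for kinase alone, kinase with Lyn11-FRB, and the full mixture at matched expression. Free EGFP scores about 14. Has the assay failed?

Diagnosis: The assay has worked, and the flat trace can be read in the ordinary way.

Such traces can mislead when the Lyn11-FRB anchor lowers a protein's membrane localization before rapamycin is added. Little is then left to release, and the loss goes unseen because the dead-enzyme cells also contain the anchor and every trace is rescaled to 100%.

Here, however, the kinase scores about 55 with or without the anchor, so it has not been displaced. It also sits far above free EGFP. Complete release would bring the normalized trace down to 100 × 14/55, or about 25%, which would be easy to see. The reporter confirms that the lipid was depleted.

Action: Keep the present constructs and DNA amounts. Divide each cell's score by its pre-rapamycin value, compare active with dead enzyme across independent transfections, and report that acute PI(4,5)P2 depletion did not detectably release the kinase within eight minutes. Word the conclusion in terms of retention, since that is what a recording of this length tests.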